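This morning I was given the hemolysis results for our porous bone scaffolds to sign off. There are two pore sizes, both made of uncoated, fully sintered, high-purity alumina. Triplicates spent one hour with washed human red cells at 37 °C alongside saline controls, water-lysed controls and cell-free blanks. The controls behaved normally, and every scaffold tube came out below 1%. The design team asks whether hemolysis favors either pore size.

I'll report both designs as non-hemolytic under the test conditions and tell the team to choose on other grounds.

Before signing, I considered whether an hour was long enough. It can be too short when a scaffold dissolves or trades ions with the buffer, as calcium magnesium silicates do. The liquid then keeps changing, and materials that tie early can be far apart the following day. For those, I would want a 24-hour reading with equally aged controls.

Ours are fully sintered pure alumina, which is essentially inert in saline, and there is no coating to break down. Nothing here would drive that continuing change in the medium, so I have no reason to hold the report for an overnight run.

That leaves the ordinary arithmetic check. I'll confirm that the sheet subtracts the blanks and uses 100 × (sample − saline)/(water − saline). Values under 1% sit comfortably below the conventional 2% limit. My note will state the loading, temperature and one-hour exposure, and say that this assay favors neither pore size.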